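A fertile maize plant lacks your candidate fertility-restoring mutation, so you cross the candidate off. That's too hasty. Only restored pollen functions, so every cross selects for fresh restorers elsewhere, and this plant may carry one. A rule that permits no exceptions throws away true answers whenever real cases depart from the ideal.

Now consider a sequencing plan.

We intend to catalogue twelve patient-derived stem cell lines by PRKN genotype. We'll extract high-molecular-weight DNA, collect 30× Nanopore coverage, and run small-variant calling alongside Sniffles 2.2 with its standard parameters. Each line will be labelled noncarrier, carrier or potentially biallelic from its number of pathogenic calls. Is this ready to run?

Our candidate is a deletion, and our unforgiving rule says that, above 50 kb, its central depth must be less than about 0.66 of its flanks. A heterozygote ideally gives 0.5. The departure comes from uneven coverage here, where in maize it came from new mutations, but again a true candidate disappears. Biallelic lines could be catalogued as carriers.

So the analysis needs amending. Sniffles can correctly report one large deletion while omitting a bigger one on the other chromosome, and one call leaves the genotype undetermined. For every line, plot binned depth across PRKN and a few megabases either side. Repeat the calling with `--long-del-coverage 1.5`. That setting is permissive, so test additions against depth and junction reads. And don't expect tuning or realignment to rescue large gains. Find those from depth ratios near 1.5 or 2.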